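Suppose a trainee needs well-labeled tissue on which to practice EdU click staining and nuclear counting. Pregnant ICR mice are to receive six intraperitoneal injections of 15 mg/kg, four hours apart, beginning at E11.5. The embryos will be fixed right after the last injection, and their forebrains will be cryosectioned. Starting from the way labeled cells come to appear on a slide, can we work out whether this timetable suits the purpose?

Keep the four-hour timetable and fix the embryos as planned. This follows from the two things that a labeled section requires.

First, cells must take up the label. EdU enters DNA as it is copied, and each injection marks only cells doing so within a few hours. Cells that complete DNA synthesis in a gap between pulses are missed. Shorter gaps therefore favor fuller labeling.

Second, the tissue must reach collection. We can write:

Samples available = embryos labeled × fraction remaining at collection.

For adult tissue, that fraction includes surviving delivery and being nursed, and it can dominate the result. In ICR mice, six injections four hours apart at E10.5–E11.5 let somewhat more than half of the pups reach adulthood. Frequent injections at E11.5–E12.5, probably on the same schedule, leave almost all stillborn or abandoned. Someone needing live pups from that later day should therefore start with four injections of 15 mg/kg, six hours apart.

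The trainee has that same strain and day, but collection comes about a week before birth. No pup has to be delivered or nursed, so neither stillbirth nor abandonment enters the fraction. Whether frequent injections harm embryos before birth isn't established, but the aim here is to practice staining, and losses at delivery give no reason to widen the gaps. The usual preference for close pulses stands, which gives these steps:

1. Count noon on the day of the plug as E0.5.
2. Weigh the dam and calculate 15 mg/kg for each injection.
3. Inject at noon on E11.5, then at 16:00, 20:00, midnight, 04:00 and 08:00.
4. Collect and fix the embryos right after the final injection.
5. Section the forebrains, run the click reaction, counterstain the nuclei and count.

The trainee should go ahead with all six pulses.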